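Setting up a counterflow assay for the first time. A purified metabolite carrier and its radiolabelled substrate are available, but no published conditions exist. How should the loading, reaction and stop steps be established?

Start with proteoliposomes containing 10 mM unlabelled substrate, dilute them into tracer, and stop by rapid cold filtration. Establish the stop early, because every other measurement depends on it.

1. Reconstitute at about 1:100 protein to lipid by weight, using 3:1 E. coli polar lipid and egg PC. Remove detergent with Bio-Beads, and make protein-free liposomes alongside.
2. Load in 20 mM HEPES, 100 mM KCl, pH 7, with 10 mM neutralised substrate and any suspected coupling ion. Freeze and thaw three times, then extrude through 200 or 400 nm pores.
3. Remove external substrate on a cold Sephadex G-50 column just before use, in osmotically matched buffer. Carryover dilutes the label and is a common reason for a weak signal.
4. Dilute 20 to 50 fold into about 10 to 50 µM labelled substrate at 25°C, allowing roughly 1 µg protein and 0.1 µCi per point. Sample at 10 and 30 seconds and 1, 2, 5, 15 and 60 minutes. Expect a rapid rise, sometimes followed by a decline as internal substrate escapes. A strict exchanger may simply plateau.
5. Stop with 2 ml ice-cold buffer, filter on prewetted 0.22 µm nitrocellulose, and wash twice within about 15 seconds. Test this by delaying filtration for 0, 30 and 120 seconds. If counts fall, add a known inhibitor, or screen candidates such as pyridoxal phosphate or a thiol reagent. Leave unlabelled substrate out of the stop, since it drives label out by exchange.
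6. Include unloaded proteoliposomes, loaded protein-free liposomes and a zero-time sample. Uptake well above all three demonstrates counterflow.

Once you have a signal, vary internal substrate from 1 to 30 mM, then measure external concentration dependence within the linear period. Lower the temperature if uptake is too fast to sample.

If filters retain vesicles poorly or bind substrate, use small gel filtration columns, or ion exchange resin for a charged metabolite. If there is no signal, check that vesicles retain substrate before changing lipids or detergent. Also repeat at the same pH without any millimolar additive that shares the substrate's binding groups, since it may outcompete the tracer. For example, the reductant TCEP has three carboxylates and may inhibit a dicarboxylate carrier, so try β-mercaptoethanol instead.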